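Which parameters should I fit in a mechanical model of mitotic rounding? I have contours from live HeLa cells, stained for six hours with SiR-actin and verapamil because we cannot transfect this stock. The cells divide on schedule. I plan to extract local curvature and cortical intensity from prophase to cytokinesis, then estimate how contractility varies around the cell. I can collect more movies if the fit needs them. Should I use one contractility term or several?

**Best answer:** Collect new contours before deciding, because extra terms could end up fitting effects of your stain.

SiR-actin binds filaments tightly and stabilises them. In HeLa cells, even 100 nM for six hours can cause aggregates and blebs, and adding verapamil can produce blebs within an hour. Your model would read those bulges and bright patches as local differences in contractility. Dividing on schedule does not clear the cells, since their shape can change without an obvious delay. Cutting the dose to 30 nM leaves a weak signal after two hours.

1. Obtain SiR-XActin, a separate compound that binds roughly 100 times more weakly. It labels HeLa cells evenly and perturbs actin less.
2. Add it to the culture medium at 0.5–1 µM, starting at 1 µM for dividing cells.
3. Leave out verapamil.
4. Incubate for about two hours at 37°C.
5. Film without washing. Put probe in any replacement medium, or the signal will quickly disappear.
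6. Before the main recordings, run a pilot as long as staining and filming together, and choose the lowest dose that outlines most cells visible in transmitted light.
7. In that pilot, compare blebbing and circularity (4π × area / perimeter²) with solvent-only controls, using transmitted light for both groups. Examine the fluorescence for aggregates and thickened fibres.

Brief blebbing at the poles in anaphase is normal. Blebbing throughout rounding, or in many interphase cells, points to an artefact, so look for both in your existing movies too.

Do not skip the pilot, because the evidence comes from the probe's developers and is mostly qualitative where shape is concerned. Once the new contours pass, fit a single contractility term first, and add others only if they improve predictions for cells left out of the fit.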